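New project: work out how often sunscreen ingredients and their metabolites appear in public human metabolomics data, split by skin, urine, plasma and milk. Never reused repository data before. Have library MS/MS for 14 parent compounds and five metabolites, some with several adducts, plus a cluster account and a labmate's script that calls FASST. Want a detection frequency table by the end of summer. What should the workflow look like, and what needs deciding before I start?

Build the denominator first. Use Pan-ReDU metadata to list human skin, urine, plasma and milk files that contain MS/MS and are in the FASST index you'll search. Count studies per sample type now, because milk may be too sparse to compare.

Before searching, decide whether you're counting files or people, whether serum joins plasma, and what qualifies as a detection. I'd count each sample once per compound if any adduct matches, and include only samples run in a polarity you have a spectrum for.

FASST scores simplified spectra and can greatly overcount, so make sure the script fetches every hit's raw spectrum by its universal spectrum identifier and recomputes the cosine using all peaks. Apply your cutoffs to that score, set aside hits you can't retrieve, and record the fraction surviving per query.

Pilot the script with oxybenzone, starting at 0.02 Da precursor and fragment tolerances, cosine 0.7 and four matched peaks, with analog search off. Inspect about 20 borderline mirror plots, check hits in blanks, and tighten as needed. Then freeze the settings and run everything, saving raw responses and dates. Make sure failed requests aren't recorded as zero hits. FASST runs remotely, but the cluster may help with rescoring.

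Join surviving hits to your file list and report positives over eligible samples, with study counts and a check that dropping the largest study doesn't change the story. Separate deliberate application studies, and call the results putative MS/MS detection frequencies, since isomers can match and unfragmented compounds are missed.

Urine contains largely conjugates of several UV filters, so add glucuronide and sulfate spectra, or run a separate analog search for shifts of 176.032 and 79.957 Da.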